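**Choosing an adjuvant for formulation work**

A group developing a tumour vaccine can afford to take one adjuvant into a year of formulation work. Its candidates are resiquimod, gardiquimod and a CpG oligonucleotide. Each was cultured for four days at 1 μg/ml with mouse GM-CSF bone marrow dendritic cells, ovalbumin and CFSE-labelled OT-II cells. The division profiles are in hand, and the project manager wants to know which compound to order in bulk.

These profiles cannot yet support a purchase. TLR7 and TLR9 agonists induce both nitric oxide and prostaglandin E2 (PGE2) in such cultures, so division reflects stimulation offset by arrest and death. Inhibiting nitric oxide synthase alone recovers little, because PGE2 continues to suppress. Cyclooxygenase must be inhibited with it.

1. Repeat the screen in 48-well plates with 1×10^5 dendritic cells and 5×10^5 labelled T cells, testing vehicle and each candidate with and without 25 μg/ml ovalbumin.
2. From setup, run every condition in solvent, 40 μM L-NMMA, 10 μM indomethacin, and both drugs.
3. Include uninhibited wells with 0.1 μM cognate peptide to separate candidates that abolish the protein response.
4. On day four, record division, live counts and CD4 death. Measure nitrite by Griess assay, and PGE2 and IFN-γ by ELISA. If rescue is partial, titrate the drugs against the remaining nitrite and PGE2.
5. Divide each response by the antigen-only response under the same drug treatment, since that baseline also rises.

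Give the manager two results per candidate: stimulation with both pathways blocked, and suppression with neither blocked. The best rescued response need not belong to the best adjuvant. A compound that suppresses less and induces less nitrite and PGE2 may expand T cells better in animals, although the evidence is thin and correlative.

Before ordering, check the shortlist in two-week cultures of 5×10^3 T cells and 1×10^5 dendritic cells, refreshing the medium. Add congenic reference cells at harvest and calculate T cell number as (target events ÷ reference events) × reference cells added. Then let expansion in immunised mice around day eleven decide the purchase, since candidates can look alike on day four. Budget for the inhibitors as assay reagents only, because rescue in a well does not imply benefit in a vaccine.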